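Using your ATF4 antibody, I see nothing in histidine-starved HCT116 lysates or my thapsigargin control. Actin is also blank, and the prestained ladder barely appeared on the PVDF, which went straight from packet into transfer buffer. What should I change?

The transfer most likely failed because the PVDF wasn't activated. Dry PVDF binds little protein without an alcohol wetting step, so the ATF4 antibody hasn't been tested yet.

1. Run a fresh gel with 20 to 30 µg of lysate per lane.
2. Wet new PVDF in 100% methanol for 30 seconds, then equilibrate it in transfer buffer for five minutes. Keep it wet.
3. Transfer and check with Ponceau S before blocking. If it's blank, check the current and that the membrane is on the gel's anode side.
4. Probe for actin and ATF4, which runs at about 45 to 50 kDa.

If only actin returns, prepare a fresh control with 1 µM thapsigargin for four hours and lyse directly in SDS buffer, because ATF4 is nuclear and degrades quickly.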